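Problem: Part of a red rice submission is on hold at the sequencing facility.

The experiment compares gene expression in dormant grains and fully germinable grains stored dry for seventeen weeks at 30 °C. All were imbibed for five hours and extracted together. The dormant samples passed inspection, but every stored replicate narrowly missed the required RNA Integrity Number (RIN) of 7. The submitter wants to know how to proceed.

The likely cause is afterripening itself, which can remove about two RIN units even from fully germinable grain. The loss persists through early imbibition, so fresh extractions will probably score the same. Confirm that dormant controls are intact and stored replicates agree, then request acceptance near 6 with one tolerant library method for both groups. Investigate handling if scores are erratic or much lower. Report RIN as confounded with dormancy, since correcting for it can remove real signal. Evidence across genotypes is lacking, so measure the gap for each new lot.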